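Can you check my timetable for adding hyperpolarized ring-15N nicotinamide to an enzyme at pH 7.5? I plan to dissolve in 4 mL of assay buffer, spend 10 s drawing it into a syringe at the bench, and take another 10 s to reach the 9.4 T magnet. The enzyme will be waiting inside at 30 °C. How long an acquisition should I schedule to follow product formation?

Your usable window may close before acquisition starts. You have an uncapped ring nitrogen spending most of its preparation outside a strong field, where such nuclei can depolarize within seconds. Proton exchange is suspected, without proof.

In assay buffer, those 20 s could leave less than a thousandth of the polarization. No acquisition length would recover it, and you'd learn nothing about the enzyme.

Schedule the pH change last. This molecule travels successfully in ordinary water at pH 12–13, with no protective additive or magnet, and keeps gaining lifetime long after pH has passed its pKa. D2O won't save a neutral sample, and can lower T1 and polarization in an alkaline one.

Dissolve in 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH at pH 13. Add pretitrated acid at the magnet, mix thoroughly and inject immediately, since four seconds of shaking in the stray field can cost 80%. Other groups have had mixed results, so rehearse without enzyme, confirm the final pH, and set your window from that decay, expecting a T1 of 11–17 s.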